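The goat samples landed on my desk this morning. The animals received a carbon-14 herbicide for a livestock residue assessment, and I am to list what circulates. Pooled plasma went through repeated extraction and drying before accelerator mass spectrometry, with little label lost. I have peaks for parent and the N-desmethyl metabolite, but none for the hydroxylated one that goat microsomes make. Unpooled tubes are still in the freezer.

All that handling could have converted the hydroxylated metabolite into N-desmethyl without losing any label, so recovery can't settle this. Precedent is thin, and I'll have to look for myself. I'll thaw untouched tubes across the sampling times, precipitate once in the cold, skip drying and promptly run high-resolution LC-MS beside the old extract. I'll confirm any peak at parent plus 15.995 Da by retention and fragments, then compare its ratio to parent. If only fresh plasma shows it, I'll list it as circulating but unquantified, with N-desmethyl possibly counting both.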